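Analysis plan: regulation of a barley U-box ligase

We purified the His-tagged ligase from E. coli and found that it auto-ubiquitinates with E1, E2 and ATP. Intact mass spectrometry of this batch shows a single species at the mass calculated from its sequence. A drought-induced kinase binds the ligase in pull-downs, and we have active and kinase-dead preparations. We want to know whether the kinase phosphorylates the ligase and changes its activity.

We will use the ligase as purified. E. coli can apparently phosphorylate recombinant proteins on serine and threonine, so a batch of unknown status would need phosphatase treatment and rephosphorylation to establish its baseline. However, each phosphate adds about 80 Da, and our batch matches its calculated mass. It already provides the unmodified baseline.

1. We will incubate equal portions with active kinase, kinase-dead protein or buffer for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP.
2. We will blot for phospho-Ser/Thr and divide the signal at the ligase band by its His signal.
3. We will compare auto-ubiquitination time courses using equal amounts of ligase, checking that ubiquitinated kinase does not contribute to the ladder.

A phospho-signal that rises only with active kinase will identify the ligase as an in vitro substrate. An accompanying change in ubiquitination will suggest regulation. The activity already observed can be read as basal activity that needs no phosphorylation in this assay.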